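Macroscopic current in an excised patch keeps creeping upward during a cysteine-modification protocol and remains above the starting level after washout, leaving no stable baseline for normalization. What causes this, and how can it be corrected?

The likeliest cause is a slowly deteriorating seal, followed by incomplete activation or real potentiation by the reagent. To separate leak from channel current, remove the agonist or apply a specific blocker before and after treatment, and see whether the residual current has grown.

- Growing residual current, often noisy and reversing near 0 mV, indicates leak. Use gentler perfusion, smaller fire-polished pipettes and modest voltages. Subtract small leaks using repeated blocker measurements, and discard unstable patches.
- Blockable current that also rises during mock applications indicates run-up. Wait for a plateau lasting one or two minutes before adding reagent. For a kinase-activated channel such as CFTR, complete phosphorylation first, then remove the kinase.
- A rise that begins with the reagent may be the modification itself, which is covalent and should survive washout. For MTS reagents, check for reversal with 5 to 10 mM DTT. The background construct may respond too: in C832A-CFTR, cytoplasmic MTSET can double or triple the current, though not in every setup. Test your own background and credit the engineered cysteine only with a clearly larger rise. Raise the concentration to reach a plateau sooner, and check for carryover if the rise continues during washout.

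If modest drift remains, use brief reagent pulses and normalize the leak-subtracted current to its value just before treatment, correcting with time-matched vehicle controls. Avoid fitting rates when the drift is comparable to the effect.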